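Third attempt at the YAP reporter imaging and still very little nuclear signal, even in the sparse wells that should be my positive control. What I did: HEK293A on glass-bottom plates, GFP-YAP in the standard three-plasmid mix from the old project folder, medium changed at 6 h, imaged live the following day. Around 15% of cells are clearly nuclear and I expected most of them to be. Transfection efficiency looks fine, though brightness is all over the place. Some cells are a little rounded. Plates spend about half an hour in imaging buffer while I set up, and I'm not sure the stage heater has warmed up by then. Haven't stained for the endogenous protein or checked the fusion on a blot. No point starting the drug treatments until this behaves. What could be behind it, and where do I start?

My first suspect is the half hour in cool, presumably serum-free buffer, since serum withdrawal and cell rounding both drive YAP out of the nucleus. Image in warm, buffered medium with 10% serum on a preheated stage.

To check, fix sparse wells straight from the incubator and after your usual setup, including untransfected wells stained for endogenous YAP. If only the waiting cells are cytoplasmic, it's handling.

Also look up those three plasmids today, because LATS, MST or 14-3-3 would keep YAP cytoplasmic. Include GFP-YAP alone at a low dose with carrier, and score dim cells, as overexpression distorts localisation.

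If endogenous YAP is cytoplasmic even without the wait, coat the glass with fibronectin to improve spreading. If only the reporter fails, sequence it and blot the fusion.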